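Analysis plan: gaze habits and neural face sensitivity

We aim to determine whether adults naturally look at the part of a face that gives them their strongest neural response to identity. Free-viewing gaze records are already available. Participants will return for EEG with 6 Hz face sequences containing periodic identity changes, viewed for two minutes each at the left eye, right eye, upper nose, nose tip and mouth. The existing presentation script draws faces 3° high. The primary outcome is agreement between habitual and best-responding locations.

Stimulus height will be raised to 7.5° before recording. Agreement is interpretable only if each person's best location is measured reliably. At 3°, we would expect only about 15% to have detectable responses at every location, so selecting the largest amplitude would often select noise. Detection plateaus from about 6.7°.

Detection will be assessed first. Oddball harmonics will be chosen from the group spectrum, omitting multiples of 6 Hz, then summed and pooled over occipitotemporal sites. A response counts when (target amplitude − noise mean)/noise SD exceeds 1.64, using about 20 surrounding bins without the adjacent and two most extreme ones. A significant base response will not substitute for this test. If most participants fail at one or more locations, the agreement analysis will be suspended.

Otherwise, a best location will be assigned where baseline-corrected amplitude lies more than 2.5 scaled median absolute deviations above the participant's median, subject to confirmation in a repeat recording. Only confirmed locations will be compared with gaze habits. Many participants may have no marked preference, so a pilot will estimate that share before recruitment is fixed.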